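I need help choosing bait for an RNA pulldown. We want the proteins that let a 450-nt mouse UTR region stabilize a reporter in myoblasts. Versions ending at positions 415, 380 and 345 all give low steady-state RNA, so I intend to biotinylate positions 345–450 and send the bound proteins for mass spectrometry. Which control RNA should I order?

Hold the order, because your bait may lack the functional site. Those three constructs could all retain a broken piece of a dispensable structure that disables a core farther upstream. You would then identify proteins bound to irrelevant RNA.

First predict or probe the structure. Make reporters that remove the whole domain containing or adjoining your cuts, with several ends 5–10 nt apart just upstream of it. Calculate (construct − no insert)/(full length − no insert), and use control scatter to define activity. Continue until deeper cuts, including removal of the next domain, stay inactive.

The shortest reproducibly active version sets the boundary, regardless of longer failures. If one ending before 345 works, your proposed bait is dispensable in that reporter. How often this happens is unknown, and if nothing recovers, your original boundary holds.

Next map the 5′ side, combine the trims, and confirm that the fragment still protects against the same decay pathway. Use that fragment as bait, with an equal-length scrambled version, verified as inactive, as the control.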